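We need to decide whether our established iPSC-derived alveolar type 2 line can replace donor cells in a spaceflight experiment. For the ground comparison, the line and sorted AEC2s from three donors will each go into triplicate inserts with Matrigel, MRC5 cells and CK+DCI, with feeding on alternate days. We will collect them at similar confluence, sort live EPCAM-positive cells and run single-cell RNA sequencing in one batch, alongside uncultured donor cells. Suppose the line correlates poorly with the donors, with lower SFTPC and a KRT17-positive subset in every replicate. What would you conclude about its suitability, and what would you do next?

That outcome would show that the line differs from donor cells in this co-culture, but it would be weak grounds for rejecting it. Sequencing in one batch makes a run effect unlikely, and EPCAM sorting should remove most fibroblasts. Dissociation stress could alter transcripts, although it would hardly create a KRT17-positive population only in the line. Immaturity could well explain some of the lower SFTPC and poor correlation, and the uncultured cells will show how far the donors themselves have drifted.

The larger risk is that identical inserts do not provide identical conditions. The line and MRC5 cells share a small volume of medium for two days at a time. If the line proliferates faster than the donor cells, it may exhaust glucose or KGF and acidify the medium sooner, weakening the support that maintains its type 2 identity. Matching confluence does not match consumption or time in culture. The fibroblasts also supply signals, potentially including TGF-beta, that can push alveolar cells toward a KRT17-positive transitional state. Adult donor cells benefit from those feeders, whereas iPSC-derived cells are normally maintained in CK+DCI without them.

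Every replicate would share these pressures, so consistency cannot establish an intrinsic defect. I suspect fibroblast signaling somewhat more than depletion, but the proposed data would not separate them. The distinction matters in flight, where medium exchanges are scarce and the absence of buoyant convection can worsen local depletion.

I would withhold the verdict and grow the line with and without MRC5, each with daily or alternate-day feeding, harvesting on the same day for SFTPC and KRT17 qPCR and staining against the donor cultures. If removing feeders restores the phenotype on a schedule the flight hardware can deliver, take the line forward feeder-free. If it needs more feeding than you can fly, or stays abnormal throughout, keep the donor cells.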